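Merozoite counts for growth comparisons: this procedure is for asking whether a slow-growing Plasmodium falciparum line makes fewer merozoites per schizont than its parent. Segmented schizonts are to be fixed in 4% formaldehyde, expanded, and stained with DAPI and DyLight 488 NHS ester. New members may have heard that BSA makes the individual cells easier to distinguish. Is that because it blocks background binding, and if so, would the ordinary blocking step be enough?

BSA in the dye solution produces outlines of red cell, parasite and nuclear membranes. Ordinary blocking does not, so it is an inadequate explanation. The mechanism remains unresolved, as does the identity of the material labelled at the rims.

1. Dilute the dye to 10 µg/mL in 3% BSA/PBS, with DAPI and any secondary antibodies. This step matters most, because PBS alone highlights protein-dense organelles and leaves crowded cells less clearly bounded.

2. Incubate the expanded, blocked gel for 2.5 hours in a dark box at room temperature. Treat both lines identically and log the diluent, so that differing contrast does not bias the comparison.

3. Count through each whole stack, using the outlines to tell neighbouring merozoites and their nuclei apart.

4. To automate counting, you can subtract the NHS channel from DAPI, build automatically thresholded 3D surfaces and inspect them. This works in segmented schizonts but may offer no gain over DAPI alone, so process a few cells each way. Adopt subtraction if it agrees better with hand counts and leaves nuclei uneroded, and otherwise segment both lines on DAPI.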